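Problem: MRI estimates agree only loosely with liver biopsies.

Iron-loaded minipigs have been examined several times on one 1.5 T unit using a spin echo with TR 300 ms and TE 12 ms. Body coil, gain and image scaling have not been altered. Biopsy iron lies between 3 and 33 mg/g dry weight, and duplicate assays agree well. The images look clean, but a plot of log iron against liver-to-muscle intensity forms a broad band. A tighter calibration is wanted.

Likely cause: The denominator may be supplying the scatter. A ratio cancels shared changes in scale, but it also picks up whatever varies in muscle alone. On a steady scanner the second effect can dominate, especially with short TR and iron up to about 34 mg/g.

Remedy: Remove the division and calibrate directly on liver intensity.

1. Verify from the acquisition records that the settings really match.

2. Inspect the regions. Each should cover about 10 × 10 mm of uniform liver on a central slice and exclude vessels and artifacts. Take the mean as S, and save the corresponding paraspinal muscle mean separately.

3. Regress ln(iron) on untransformed S, for instance by Passing–Bablok, to get intercept a and negative slope b. Read off iron as exp(a + b × S).

4. Set the residuals beside those of the ratio fit within your working range. Account for repeat examinations with a mixed model that has a random term for animal and lets variance follow signal. Reinstate muscle only if it cuts the error. Do not decide by rank correlation, which may be equal for both.

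5. Test predictions by leaving out one animal's complete record at a time, and chart the percentage departures from biopsy.

6. Add a phantom to routine sessions to catch drift.

If a wider range is needed: Acquire a new calibration at TE 12 ms and TR 1200 ms using the ratio. Muscle offers a slight benefit at that timing, and the range can extend to roughly 115 mg/g, although individual estimates may be off by a quarter to a third. Avoid TE 25 ms, where liver fades into background near 35 mg/g.

Cautions: Raw units lose their calibration when gain, coil, scaling or scanner changes, and a reference or relaxometry is then required. Evidence for this remedy is modest, so let step 5 show how much it helps. Validate separately for surface coils, fibrosis or patients.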